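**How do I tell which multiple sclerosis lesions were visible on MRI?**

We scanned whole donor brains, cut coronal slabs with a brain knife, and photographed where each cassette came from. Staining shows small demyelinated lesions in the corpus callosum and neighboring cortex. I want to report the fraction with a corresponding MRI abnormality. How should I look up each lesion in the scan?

**Best answer**

Most people would warp each photo onto one smooth MRI surface, but that can send you to the wrong level and make a visible lesion count as missed. On the cutting board, the fissure changes width and one hemisphere probably creeps ahead of the other. Your lesions sit just where a smooth surface fails to follow that offset.

Instead, mask each hemisphere in 3D and align the photo to each independently. Work through rigid, affine and sparse in-plane deformation, then let the control points move in all three directions at once. Don't stop depth at 3 mm, since you may need about 7 mm. Sideways stretching cannot recover a lesion lying in another plane.

Merge the two using T = wT_left + (1 − w)T_right, easing w from one to zero over the midline so callosal cassettes have no seam. Then adjust each stained section linearly against MRI within about 2 mm of depth.

The case for merging rests on visual inspection. Before scoring visibility, check that errors at independent landmarks, such as vessels, are smaller than your lesions.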